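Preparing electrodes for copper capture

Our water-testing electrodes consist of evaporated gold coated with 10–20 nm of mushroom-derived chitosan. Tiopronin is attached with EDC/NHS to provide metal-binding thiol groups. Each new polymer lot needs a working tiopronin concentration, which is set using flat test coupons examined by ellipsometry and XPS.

1. Prepare a concentration series plus buffer-only, EDC/NHS-only and tiopronin-only coupons. These distinguish grafting from washing losses, adducts and adsorption. Keep complete mixtures near pH 6.5, as chitosan dissolves in acid.

2. Screen for coating loss before considering sulfur. Fail coupons whose dry thickness is below the buffer control, taking increased Au 4f as confirmation of detachment. This is the decisive step, because abundant thiol may replace chitosan on the gold, making a ruined electrode look richly functionalized.

3. Also fail coupons showing gold thiolate near 162 eV. Never use this test alone, since it responds later than thickness and gold do.

4. Score the remainder as sulfur percentage times the 164 eV area fraction. This leaves out oxidized sulfur and MES residue at 168–169 eV.

5. Adopt the lowest concentration at which scores flatten, because extra reagent only adds risk.

6. Remeasure after soaking in sample buffer to confirm durability. The displacement explanation is tentative and comes from a different thiol, so establish the safe range for each lot.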